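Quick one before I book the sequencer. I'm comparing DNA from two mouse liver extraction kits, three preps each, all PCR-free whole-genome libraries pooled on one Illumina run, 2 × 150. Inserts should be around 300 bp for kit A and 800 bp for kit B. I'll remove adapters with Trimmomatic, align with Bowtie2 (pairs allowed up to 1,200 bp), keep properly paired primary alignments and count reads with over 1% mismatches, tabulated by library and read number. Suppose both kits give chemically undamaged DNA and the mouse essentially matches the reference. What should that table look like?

With undamaged DNA and a matching reference, mismatches come mainly from sequencing error. More than 1% of 150 bases means at least two mismatches, so the table measures the poor-quality tail of each library. Pooling equalises run conditions, but it does not make that tail independent of insert length.

Long inserts tend to form larger, less efficiently amplified clusters. Before read 2, each cluster must be resynthesised by further bridge amplification, which again handicaps long molecules. Read 2 is normally somewhat worse than read 1, and this gap widens as inserts exceed roughly 500 bp. A comparison of 300 with 800 bp is well within the range where that matters, and a two-mismatch threshold can magnify a modest rise in per-base error.

The processing is unlikely to remove the effect. Adapter clipping leaves poor base calls in place, Bowtie2 readily accepts several mismatches, and the 1,200 bp limit retains most long pairs. Mismapping in repeats adds some background, but should affect both mates similarly.

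The table should therefore show low, fairly similar read 1 fractions, with B perhaps slightly higher, a modest rise for A's read 2, and a distinctly higher fraction for B's read 2 in all three preps. The excess could be roughly twofold or more, depending on the instrument. It would reflect insert length despite equally sound DNA. To compare the kits, both should be sheared and size-selected to the same length, or compared within overlapping insert-size bins, using fractions because the shorter libraries will probably yield more reads.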